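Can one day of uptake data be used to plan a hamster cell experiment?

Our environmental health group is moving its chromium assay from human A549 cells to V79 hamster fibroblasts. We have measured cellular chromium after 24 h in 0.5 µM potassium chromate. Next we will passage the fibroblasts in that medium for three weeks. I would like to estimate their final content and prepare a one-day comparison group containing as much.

Best answer: That reading cannot tell you the final content, or even whether it will be higher. Cells retain chromium as Cr(III), which makes a steady climb seem inevitable. Yet in passaged A549 cells the lasting level can be only about a third of the 24 h level, despite renewed dosing and reduced growth. That figure rests on limited evidence in one line, so find the V79 ratio yourself.

Carry the fibroblasts in chromate for two weeks and measure weekly, continuing if the level is still moving. Use a consistent harvest density, medium volume and delay after dosing. Divide each digest's chromium by cell count times mean V79 cell volume, then remove untreated background.

Your first estimate is 0.5 µM × (plateau level / 24 h level), and it may well be below 0.5 µM. Run one-day doses on both sides of it at the same density, and interpolate. Recheck parallel cultures in week three, including samples a day after a feed and just before the next. Analysing spent medium will show whether the supply runs down.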